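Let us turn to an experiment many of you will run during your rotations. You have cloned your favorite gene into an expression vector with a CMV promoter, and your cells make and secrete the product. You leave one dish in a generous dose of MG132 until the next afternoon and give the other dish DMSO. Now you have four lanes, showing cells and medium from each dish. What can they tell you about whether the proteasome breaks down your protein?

A band depends on how much message is available, and borrowing a constitutive promoter does not shield that message from MG132. After a long, heavy dose, the transcript can sink, leaving severalfold less protein in cells and medium when you expected more. We have little evidence on how often this happens, so look for yourself. Take RNA from both conditions, remove DNA, run RT-qPCR with steady reference genes, and calculate 2^(−ΔΔCt). Did the message fall along with the protein? Then those lanes cannot settle your question. Use a gentler dose and follow existing protein through a short chase.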